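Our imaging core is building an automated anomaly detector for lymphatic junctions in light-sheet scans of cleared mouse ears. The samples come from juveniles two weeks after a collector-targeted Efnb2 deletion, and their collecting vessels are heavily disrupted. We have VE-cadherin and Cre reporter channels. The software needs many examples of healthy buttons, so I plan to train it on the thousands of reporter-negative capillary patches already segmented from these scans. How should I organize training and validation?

Train on capillaries from tamoxifen-treated control littermates, and reserve all mutant patches for evaluation. A negative reporter indicates that a cell probably kept the gene, but its buttons may still be abnormal. Damage to the receiving collector can disorganize them within a fortnight without any additional stress. Your proposed detector could learn that disorder as normal and then declare the mutant capillaries healthy.

Clear and scan both genotypes together, and confirm that your resolution separates individual buttons. Trace segments from blind ends toward valves, since LYVE1 alone can mislabel mutant collectors. Split the control data by mouse, fit the model on one group, and set the anomaly threshold on another. Then compare the flagged fraction per animal between mutants and unused controls.

Check the output against blinded manual measurements of button length, spacing and orientation. The true affected fraction is unknown, so do not tune toward an expected percentage. If reporter-negative capillaries are flagged, retain them as possible secondary defects. Similar flags in a pan-lymphatic knockout would not establish a cell-autonomous role.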